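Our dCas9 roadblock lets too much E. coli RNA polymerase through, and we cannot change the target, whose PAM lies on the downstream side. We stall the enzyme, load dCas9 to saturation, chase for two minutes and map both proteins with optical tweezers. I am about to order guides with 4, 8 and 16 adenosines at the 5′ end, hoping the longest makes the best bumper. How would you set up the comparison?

I would change the order. Unless those adenosines happen to pair, expect them to increase read-through. Polymerase collapses the bubble from the guide's 5′ end, where a dangling tail probably helps the hybrid come apart. Saturation offers no protection against that.

Order inverted repeats of five, six and seven nucleotides that can pair with the displaced DNA strand. These bridge the bubble, and the longer two should reduce passage roughly fourfold. Keep your unmodified guide and one adenosine tail as controls. Little evidence exists on tails, and none establishes a length trend, so measure that penalty directly.

Run a pilot, then budget about 100 collisions per guide for twenty-point differences, replicated across chambers. Keep the two-minute chase and GreB level identical. Measure starting occupancies, failed restarts and spontaneous protein losses, so that you can remove apparent passages without a collision and divide by true encounters. Count polymerases that evict dCas9 but stall separately.

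A working bridge should erase the PAM-distal force dip in most traces and lower bulk run-off.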